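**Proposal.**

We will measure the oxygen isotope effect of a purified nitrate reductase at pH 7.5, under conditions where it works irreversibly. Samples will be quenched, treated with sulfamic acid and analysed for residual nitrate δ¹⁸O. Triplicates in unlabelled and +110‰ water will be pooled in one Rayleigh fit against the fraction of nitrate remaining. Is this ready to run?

**Review.** The obvious concern, that nitrite will contaminate the nitrate measurement, is met by the sulfamic acid.

Pooling very different waters did catch my attention, since a shared fit can pass errors in its assumptions into its estimates. Where cells rapidly exchange oxygen between nitrite and water, fitted effects can vary with the label, probably because the model misses some exchange.

For that to happen, however, water oxygen must reach the measured pool. Nitrate does not exchange appreciably at this pH, and the irreversible reaction gives nitrite no route back. Whatever label the nitrite acquires is discarded with it. Both waters therefore trace the same fractionation of nitrate, and there is no exchange term to get wrong. Run the pooled fit as proposed.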